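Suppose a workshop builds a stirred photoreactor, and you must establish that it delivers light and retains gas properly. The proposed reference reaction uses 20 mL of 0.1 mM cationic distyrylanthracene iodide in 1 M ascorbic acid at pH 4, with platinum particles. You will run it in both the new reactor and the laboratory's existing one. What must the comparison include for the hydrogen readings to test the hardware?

Measured hydrogen is the product of photons absorbed, catalytic yield and the fraction of gas recovered. A reading therefore tests hardware only if the yield exceeds zero. One such dye remains dissolved at this loading, even in molar ascorbic acid, and produces nothing detectable, because its aggregates are the catalyst. A sound reactor and a leaking one would then read alike.

Sodium iodide at 25 mM assembles that dye, so include 0.5 mL of 1 M stock in your 20 mL, without annealing. Confirm stronger glow, scattering and hydrogen against an unsalted portion in the existing reactor, then use the active formulation to judge the new one.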